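A fly neurobiologist would take it for granted that an inactivated blocker of synaptic release does nothing. I read today that it can slightly alter a neuron's branching, possibly through leftover activity. When it acts in the same direction as the working blocker, comparing just those two shrinks the effect.

I also read about a mouse line whose Atf4 gene is tagged with DNA for later deletion. The tag itself disrupts splicing, so the controls already lack the protein and deletion seems to do nothing. In each case, preparing the control gave it some of the outcome being sought.

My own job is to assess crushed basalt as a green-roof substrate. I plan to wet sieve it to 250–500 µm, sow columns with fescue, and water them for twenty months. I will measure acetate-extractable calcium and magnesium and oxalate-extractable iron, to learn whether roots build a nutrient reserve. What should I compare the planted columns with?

I would reach for spare starting material, but that too has been prepared, and a reference that preparation has pushed upward hides a rise. Crushing is my equivalent of inserting the tag. It probably leaves cracks and clinging fines that dissolve in the extractants, and that months of watering remove. I could conclude that roots drain a reserve they are really building.

The biologists can add unmodified animals, but uncrushed basalt would have quite different surfaces. I need a reference that ages with my samples.

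Fresh basalt can out-yield basalt weathered for twenty months, despite wet sieving and rinsing, so final minus initial can be negative and does not measure secondary phases. I will run replicated unplanted columns on the same watering schedule, harvest them together with the planted ones, and extract everything identically. I will list the pools by reagent and report planted minus unplanted as the relative effect of roots.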